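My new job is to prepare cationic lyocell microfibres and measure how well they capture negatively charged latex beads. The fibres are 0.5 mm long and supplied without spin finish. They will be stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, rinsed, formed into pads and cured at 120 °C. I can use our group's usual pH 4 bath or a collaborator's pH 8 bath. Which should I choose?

The obvious worry with manufactured fibres is that lubricant will block the surface, but these have no finish to remove.

I am less comfortable with the order of operations. The coating has to endure running water first and is made permanent afterwards. Whenever that happens, retention depends on how far attachment has progressed in the bath. Conditions chosen to keep a bath stable may therefore be the very ones that leave nothing on the solid.

Our acidic bath is meant to preserve silanols, leaving the oven to condense them. On cellulose nanofibrils washed before curing, it leaves essentially none of this silane, probably for that reason. I cannot be sure that regenerated cellulose will follow suit. If it does, beads will pass through, and I could waste weeks making denser pads when the real fault is missing charge.

I will choose pH 8, since about a day there gives nanofibrils a positive charge that survives even ethanol. Borrowing those conditions, I will use about 60 mmol silane per gram, hydrolyse it for two hours, and react for 24 hours unheated in 2:1 water/methanol, checking the pH after mixing. Aggregates of around 10 µm may form and could confuse my bead counts, so I will run a bead-free blank. To settle whether the method transfers, I will ethanol-wash treated and untreated fibres, and proceed only if the treated ones show added alkyl infrared bands and a positive zeta potential.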